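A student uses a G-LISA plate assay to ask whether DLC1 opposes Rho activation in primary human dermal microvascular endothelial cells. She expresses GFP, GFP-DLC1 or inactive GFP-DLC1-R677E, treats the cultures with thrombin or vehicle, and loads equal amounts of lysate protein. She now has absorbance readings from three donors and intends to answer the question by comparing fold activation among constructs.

**1. How do her readings arise, and what can they miss?**

Lysis mixes RhoA-GTP from every compartment, and each well captures a sample of that mixture. DLC1 can block activation at the basal membrane while leaving the cellular total undiminished, so equal absorbances would not exclude inhibition. Pull-downs can miss this effect. G-LISA probably does too, although that needs checking by running it alongside imaging.

**2. What should she measure instead?**

She should follow basal recruitment of dT-2xrGBD, which binds endogenous active Rho. Because this sensor changes location rather than brightness, she must isolate the basal plane with total internal reflection fluorescence (TIRF) microscopy.

She coexpresses it with each construct, retaining GFP alone because R677E can be dominant negative. She seeds equal densities on fibronectin-coated glass and selects the lowest sensor level that responds clearly in controls. With focus locked and the angle fixed, she takes a frame every 10 seconds, covering 3 minutes before thrombin and 12 minutes afterward.

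For each footprint, she divides background-subtracted mean intensity, F(t), by its prestimulus average, F0. She compares F(t)/F0 at a preselected time near 2 minutes in at least three independent experiments. Footprint tracking, vehicle and an inert membrane marker help expose contraction or detachment artifacts.

**3. How should she interpret the outcome?**

Controls should rise by roughly half, although that estimate is thinly supported and a pilot should determine cell numbers. A flat wild-type trace with both controls rising indicates GAP-dependent inhibition. Preserved activation in a parallel pull-down, with total RhoA also blotted, supports a local effect.

This identifies neither the Rho isoform nor adhesions as the site of action. The ratio also erases baseline differences, which need indirect evidence such as stress fibers or phospho-cofilin staining.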